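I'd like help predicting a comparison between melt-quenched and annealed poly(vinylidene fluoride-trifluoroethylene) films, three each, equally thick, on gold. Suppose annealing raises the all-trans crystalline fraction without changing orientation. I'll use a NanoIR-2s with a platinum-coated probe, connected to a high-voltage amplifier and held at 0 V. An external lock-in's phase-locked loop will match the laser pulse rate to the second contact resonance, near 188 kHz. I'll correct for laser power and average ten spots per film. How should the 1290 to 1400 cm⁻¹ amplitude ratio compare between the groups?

The 1290 to 1400 cm⁻¹ amplitude ratio should be higher in the annealed films.

The band near 1290 cm⁻¹ arises from long all-trans sequences, so it grows with the ferroelectric crystalline fraction. The band near 1400 cm⁻¹, mainly CH₂ wagging, is less sensitive to that ordering and serves as an approximate internal reference. Their transition dipoles point in different directions, but with orientation unchanged, that will not confound the comparison.

Annealing may also stiffen the film and alter its thermal expansion and contact damping, which would change the absolute amplitudes. However, these factors scale both bands at a given spot almost equally and largely cancel in the ratio, while the phase-locked loop follows any resonance shift. With the amplifier at 0 V, you are applying no poling field to reorient the dipoles.

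Calculate the ratio at each spot, average the ten values per film, and compare three films against three. The size of the increase will depend on how crystalline the quenched films already are.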